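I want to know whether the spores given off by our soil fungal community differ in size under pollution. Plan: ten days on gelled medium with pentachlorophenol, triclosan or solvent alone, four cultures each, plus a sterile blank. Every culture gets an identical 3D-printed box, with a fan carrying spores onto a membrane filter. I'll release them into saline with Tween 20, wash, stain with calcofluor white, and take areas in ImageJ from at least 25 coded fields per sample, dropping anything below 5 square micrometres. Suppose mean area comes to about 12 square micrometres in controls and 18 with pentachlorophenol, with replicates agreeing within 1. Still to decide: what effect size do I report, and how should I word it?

Could the fan favour small spores enough to distort this? These areas correspond to diameters of roughly 3.9 and 4.8 micrometres. Both sizes settle at under about a millimetre per second, far slower than fan-driven air, and the boxes are identical, so sorting cannot plausibly create the difference. Replicate spread is also small beside the gap.

I'll report the absolute and relative differences, with a 95% confidence interval calculated from culture means. The wording will be: "Airborne spores from pentachlorophenol-treated communities had a 50% larger mean projected area than solvent controls (18 versus 12 square micrometres, a difference of 6; four cultures per group)."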